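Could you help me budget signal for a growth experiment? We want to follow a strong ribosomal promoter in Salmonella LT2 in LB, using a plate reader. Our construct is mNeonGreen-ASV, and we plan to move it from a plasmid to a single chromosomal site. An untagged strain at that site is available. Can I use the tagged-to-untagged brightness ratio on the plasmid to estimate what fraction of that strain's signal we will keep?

Yes, that ratio is a fair guide. Plasmid brightness misleads with the faster AAV and LVA tags, which in at least one Salmonella strain leave single-copy reporters undetectable by plate reader. Your construct is mNeonGreen with ASV, and that pairing loses about 40% of its brightness in either setting.

Labs don't all get the same results, so read the new strain beside the untagged one and nonfluorescent cells on your first plate. Budget for roughly 60% of the untagged chromosomal signal, after subtracting background, and go ahead with the integration.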